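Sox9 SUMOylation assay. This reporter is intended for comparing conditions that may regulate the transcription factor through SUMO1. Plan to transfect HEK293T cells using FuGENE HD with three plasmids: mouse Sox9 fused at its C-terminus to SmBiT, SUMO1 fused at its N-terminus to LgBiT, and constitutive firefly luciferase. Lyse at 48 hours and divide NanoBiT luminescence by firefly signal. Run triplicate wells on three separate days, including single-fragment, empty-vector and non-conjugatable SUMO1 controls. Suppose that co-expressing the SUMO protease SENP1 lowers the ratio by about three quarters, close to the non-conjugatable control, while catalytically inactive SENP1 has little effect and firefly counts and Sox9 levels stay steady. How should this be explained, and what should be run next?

Your comparison is well matched, because active and inactive SENP1 impose a similar expression burden, while steady firefly and Sox9 levels argue against a changed denominator or loss of substrate. The non-conjugatable control also gives you a sensible floor for fragment association.

SmBiT sits beside Sox9's C-terminal transactivation domain and might impair transcription. However, you are measuring SUMO1 attachment, and the same fusion is present in both arms. Any transcriptional defect would have to change SENP1 sensitivity to matter, and it could hardly create a fall that requires the protease's catalytic activity. It becomes relevant only when you draw conclusions about Sox9 function.

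Two effects would not cancel. Active SENP1 can keep working after lysis, which could exaggerate the drop occurring in cells. It also strips SUMO1 from other proteins, so some lost light could come from modified partners of Sox9. Neither undermines the dependence on conjugation, and partners would have to supply most of the light to displace the simpler explanation of SUMO1 attached to a known substrate.

The likeliest explanation is that SENP1 removes SUMO1 from Sox9, with the remaining quarter being mostly background, so the reporter is behaving as intended. Next, test an acceptor-lysine Sox9 mutant, which should give less signal and respond less to SENP1. Confirm by denaturing Sox9 immunoprecipitation with N-ethylmaleimide and SUMO1 blotting, checking LgBiT-SUMO1 expression in the inputs. The shifted band should fade with active SENP1 only. Then move on to your candidate regulatory conditions.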